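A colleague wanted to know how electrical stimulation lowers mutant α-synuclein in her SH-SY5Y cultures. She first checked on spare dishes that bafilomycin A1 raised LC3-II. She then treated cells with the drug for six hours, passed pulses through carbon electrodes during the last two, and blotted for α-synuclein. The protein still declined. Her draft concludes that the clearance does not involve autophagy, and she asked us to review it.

Most people would begin with that same pilot, but it only shows that bafilomycin works in resting cells. Stimulation can erase most of the LC3-II buildup even with the drug present, so her conclusion is not yet supported.

She should run vehicle and bafilomycin, each with sham and stimulation, in cells expressing her construct. The drug stays in throughout, and every dish is harvested as the pulses end, because recovery could let markers rebuild. She should blot LC3-II against a loading control and confirm the rise under sham. Then she should divide the bafilomycin-minus-vehicle difference under stimulation by that difference under sham.

A ratio well below one, allowing for replicate scatter, leaves the block unverified without proving autophagic clearance. She should then check viability and lysosomal acidity, and consider ATG7 depletion, also validated under stimulation. Evidence for this interference comes from one laboratory, so her ratio may be near one. If the block holds, continued protein loss does count against autophagy.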